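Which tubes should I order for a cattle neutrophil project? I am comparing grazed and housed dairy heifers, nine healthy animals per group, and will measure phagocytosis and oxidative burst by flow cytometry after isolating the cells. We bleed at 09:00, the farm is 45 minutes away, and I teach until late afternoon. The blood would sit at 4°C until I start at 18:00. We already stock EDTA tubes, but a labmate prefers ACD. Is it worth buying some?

Either tube will do, but you need to move that 18:00 start to noon or earlier. Neutrophils are short-lived, and neither refrigeration nor the dextrose in ACD will carry them through nine hours. Many preparations already fall below 80% viability at six hours, and most do by twelve. Oxidative burst declines too, so your comparison would partly reflect how the cells tolerate storage.

Count three hours from the first heifer bled. Your bleeding time is 180 minutes minus travel, packing, handover and a reserve. With 45, 10, 10 and 25 minutes respectively, you have 90 minutes. Have a colleague ready to isolate on arrival, or sample on a day when you do not teach. Mix the two groups in the bleeding order and write down each delay.

The evidence for exactly three hours is limited, so compare duplicate tubes processed at once and after your longest wait. Count as viable only neutrophils negative for both annexin V and propidium iodide. Trypan blue will reassure you falsely, because early apoptotic cells still exclude it.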